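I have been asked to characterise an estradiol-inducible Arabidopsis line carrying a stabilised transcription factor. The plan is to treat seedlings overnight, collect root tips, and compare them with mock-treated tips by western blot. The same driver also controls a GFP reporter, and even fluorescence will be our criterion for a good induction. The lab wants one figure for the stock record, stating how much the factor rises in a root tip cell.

We would be imaging one protein and quantifying another. That can mislead, as it does in adult fly fat body, where uniform GFP accompanies strong nuclear accumulation of activated AOP in only a minority of cells. Differences in making or processing AOP are the likelier explanation there, ahead of a flickering driver whose gaps are concealed by durable GFP. Roots could be similarly patchy without the blot showing it.

I need to immunostain the factor in several treated and mock seedlings from the blot batches. I'll locate all nuclei with DAPI, compare the intensity distributions, and score the responding fraction, f, at a few cutoffs.

Should only a subset respond, I can try R = 1 + (B − 1)/f to get their fold change from the blot ratio B. That requires comparable cell sizes and baselines, with the remainder unchanged, so I'll retain R only if whole-cell staining ratios agree.

The record will list B as a per-cell estimate if the cells move together. Otherwise I'll enter it as a root tip average, with f and the histograms.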